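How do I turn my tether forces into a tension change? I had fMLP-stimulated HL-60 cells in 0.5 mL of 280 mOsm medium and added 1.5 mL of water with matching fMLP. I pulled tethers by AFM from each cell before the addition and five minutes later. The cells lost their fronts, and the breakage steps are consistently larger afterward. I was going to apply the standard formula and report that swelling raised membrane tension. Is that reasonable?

Yes, go ahead. That reading becomes unsafe when someone assumes a tension increase from a moderate dilution, such as halving the osmolarity, which these cells can absorb with force and polarity intact. Your volumes give 280 × 0.5/2.0 = 70 mOsm, where their buffering is expected to be exceeded. The larger steps and lost fronts agree with that.

The ordinary analysis applies.

1. Check that both sets of pulls used the same settings. A typical pull uses a concanavalin A-coated cantilever, a 100 pN contact for 5–10 seconds, and a 10 µm retraction followed by a hold.
2. Take the height of the breakage step during the hold as the static tether force, F.
3. Leave out recordings with more than one step, since they involve multiple tethers. Also leave out tethers that survived beyond 15 seconds, as actin polymerizes within them.
4. Convert each force using T = F²/(8π²B). With a bending rigidity B of 2.7 × 10⁻¹⁹ J, tension in µN/m is about 0.047 times the square of the force in pN.
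5. Subtract each cell's initial tension from its final tension, and report the mean difference with a confidence interval. Convert before averaging, because the relationship is quadratic.
6. Call the quantity apparent membrane tension, and state the final osmolarity, the timing and the assumption that B stayed constant.

As a rough guide, expect force to go from around 40 pN to 55–60 pN, which is about a doubling of tension. Osmotic responses are not uniform across labs, so check the size against your own filtered pairs.

Your claim needs no stronger shock. If you later attribute a signaling change to tension itself, confirm it with a 40% radial substrate stretch and a pre-stretched control. For reporting that this treatment raised tension, you already have the appropriate measurement.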